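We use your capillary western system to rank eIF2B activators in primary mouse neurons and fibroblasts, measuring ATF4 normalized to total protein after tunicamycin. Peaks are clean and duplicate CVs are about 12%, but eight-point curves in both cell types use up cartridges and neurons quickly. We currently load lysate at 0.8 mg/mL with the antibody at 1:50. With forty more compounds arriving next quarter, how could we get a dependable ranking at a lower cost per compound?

I'd rank all forty in fibroblasts at four concentrations spanning your usual EC50s, one capillary each, then run full neuron curves on the best eight. With 12% CVs, repeating on another day buys more than duplicates do. That takes about 450 capillaries plus controls, versus 1,280 for duplicate curves throughout.

First, thin your existing data to four points and check that the fibroblast ranking predicts the neuronal one. If it doesn't, screen in neurons. Neuronal ATF4 could miss active compounds, though, since ISRIB can partly restore translation there while barely lowering ATF4. This isn't universal, so check your ISRIB response. If it's weak, rank in neurons by puromycin incorporation instead.

Keep your loading and antibody conditions, and include unstressed, tunicamycin-only and 200 nM ISRIB controls in every run. Fit a shared slope and treat potencies within twofold as ties.

If you have an automated imager, nuclear ATF4 staining in 384-well plates is cheaper still, and worth validating if more compounds will follow.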